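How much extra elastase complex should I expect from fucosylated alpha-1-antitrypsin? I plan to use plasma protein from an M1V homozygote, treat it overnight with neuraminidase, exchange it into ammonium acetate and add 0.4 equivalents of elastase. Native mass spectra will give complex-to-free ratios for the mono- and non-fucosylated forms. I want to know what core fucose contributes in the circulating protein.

Best answer: Most people would worry about elastase consuming every glycoform and hiding any preference, but 0.4 equivalents leaves plenty of inhibitor free.

I would look instead at your measuring a trimmed molecule to learn about a whole one. A component often works through its neighbours, so stripping them away can weaken its effect while leaving it in place. Malaria antibodies, for instance, get live parasites engulfed at far lower doses than beads bearing the isolated coat protein, possibly because the native surface presents it better.

Your component is fucose, and its neighbours are the sialic acids that neuraminidase removes. Expect essentially no extra complex, which could persuade you that fucose does nothing in blood.

Core fucose does favour complexes of sialylated M1V, probably by steering the glycan's tips towards the reactive centre loop. Desialylation erases that advantage although the fucose stays attached. Run untreated and digested aliquots at the same elastase dose, wherever both spectra resolve. For peaks 146 Da apart, divide the fucosylated form's complex-to-free ratio by its partner's, in at least three independent experiments. The quotient should exceed one before digestion and sit near one afterwards. Repeat this comparison for any other protein or variant, and answer your present question from the untreated aliquot.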